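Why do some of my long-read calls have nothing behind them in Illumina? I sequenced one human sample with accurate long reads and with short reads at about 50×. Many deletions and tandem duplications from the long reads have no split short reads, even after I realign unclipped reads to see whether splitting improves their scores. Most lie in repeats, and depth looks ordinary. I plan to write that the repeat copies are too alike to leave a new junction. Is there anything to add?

That explanation needs testing. Expect roughly three quarters of such duplications to have recognizable junctions that very few correctly sequenced reads cross. Repeat identity matters more for deletions.

Take variants at least 4 kb apart, separate the long reads by allele, and assemble each alternative allele with 2 kb flanks. Require one variant of the expected size, three or more closely matching spanning reads, and no residual variants. Then measure two things.

1. Align every read-length window crossing a breakpoint to the local reference, with and without just that variant. The fraction scoring better with it is the expected support. Below 0.3, the junction is uninformative, and from 0.5 upward it is distinctive.
2. Map your short reads to the allele and count breakpoint crossings without mismatches or indels, using supported variants as the baseline. Ordinary depth misleads because it includes noisy reads and other repeat copies.

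A distinctive junction with under five perfect reads suggests poor sequencing. Both problems can coexist, and if both measures are high, inspect your aligner and caller thresholds. Report the class fractions separately for each variant type.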